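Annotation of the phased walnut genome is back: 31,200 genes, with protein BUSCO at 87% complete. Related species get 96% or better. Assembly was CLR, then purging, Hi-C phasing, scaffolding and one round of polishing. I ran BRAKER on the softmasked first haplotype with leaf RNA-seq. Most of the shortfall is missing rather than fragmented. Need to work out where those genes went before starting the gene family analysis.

My best bet is that most of those genes are in the assembly and BRAKER missed them, especially if leaf RNA-seq was its only evidence. Run BUSCO in genome mode on the exact FASTA you annotated, with the same lineage, and compare the missing IDs with the protein run. Genes found only in the genome point to causes 1, 3 or 4, while genes missing from both point to 2.

1. The evidence was too narrow, or filtering too strict. Genes silent in leaves lack support and can be discarded. If they appear in augustus.hints.gtf but not braker.gtf, relax the TSEBRA filtering. Otherwise, rerun BRAKER3 with OrthoDB Viridiplantae and related Juglans proteins, plus public RNA-seq from roots, flowers and fruit.

2. Sequence was lost from this haplotype. Run BUSCO on the second haplotype, the purged contigs, the unplaced contigs and the original assembly to find the step responsible. Walnut's ancient genome duplication makes overpurging a real risk. Repurge with manually checked depth cutoffs or restore the affected contigs, and include unplaced scaffolds in the annotation. If the genes vanish at phasing and you used FALCON-Phase, check whether they sat on unaligned haplotig ends, which it trims off by default. If so, edit its placement script to keep each haplotig's full length and rerun.

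3. CLR indels are breaking reading frames. One polishing round is often too little, and frameshifted genes can score as missing. Look for frameshifts in miniprot alignments, because genome BUSCO can tolerate them. If they're common, or Merqury QV is below about 40, run Arrow and then one or two Illumina rounds if you have the reads. Polish both haplotypes together, then reannotate.

4. Real genes were masked. Check whether the missing loci are mostly lowercase, and if so, remove host genes from the repeat library and remask.

Fix any assembly problems first so you only reannotate once. If a gap remains, transfer the Chandler reference annotation with Liftoff and add intact models at unannotated loci. Aim for protein BUSCO within a point or two of the genome score, and check apparent family losses against both haplotypes with miniprot before believing them.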